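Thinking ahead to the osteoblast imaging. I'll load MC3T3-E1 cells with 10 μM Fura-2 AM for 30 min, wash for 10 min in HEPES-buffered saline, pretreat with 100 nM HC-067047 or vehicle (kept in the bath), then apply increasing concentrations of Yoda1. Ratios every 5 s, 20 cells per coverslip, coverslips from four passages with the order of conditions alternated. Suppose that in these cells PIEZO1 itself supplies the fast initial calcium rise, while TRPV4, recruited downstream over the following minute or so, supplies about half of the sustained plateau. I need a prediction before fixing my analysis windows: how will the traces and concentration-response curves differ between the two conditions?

Your two components separate in time, provided the antagonist spares PIEZO1. Direct inhibition could mimic a TRPV4 contribution, but 100 nM HC-067047 is only several times its TRPV4 half-blocking concentration, and there is little reason to expect substantial PIEZO1 block there. It would also slow the initial rise, so your traces contain their own check.

The DMSO carrying Yoda1 also raises osmolarity and can perturb membranes, which matters for these channels, but matched levels around 0.1% should contribute little. Yoda1 can stick to tubing and precipitate at tens of micromolar, so treat the top of the curve cautiously, although both conditions share that limitation.

Fura-2 buffers calcium as well as reporting it, and its ratio flattens at high calcium. Equal loading and washing should preserve the difference between conditions, but halving calcium need not exactly halve the ratio change. An ionomycin maximum will show your headroom.

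I would expect the traces to rise together and then separate over roughly 30 to 90 s, with HC-067047 settling at about half the vehicle plateau above baseline, or slightly higher if block is incomplete. Early concentration-response curves should nearly overlap. The late curve should have roughly half the maximum, with no necessary shift in EC50. Use the first 10 to 20 s after Yoda1 arrives for the early window and about 2 to 3 min for the plateau, since an overall peak could mix both components. If additions are cumulative, allow about 3 min per step and remember that later steps start with TRPV4 already recruited. The clean early comparison then comes from the first effective dose, and a full early curve needs one concentration per coverslip.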